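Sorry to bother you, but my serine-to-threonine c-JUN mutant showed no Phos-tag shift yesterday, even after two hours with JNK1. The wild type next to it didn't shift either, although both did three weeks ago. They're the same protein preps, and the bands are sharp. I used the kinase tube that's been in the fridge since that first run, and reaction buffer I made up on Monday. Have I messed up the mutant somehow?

Your mutant is very probably fine. The wild type failed too, and both preps worked before, so the problem is something they share. My best bet is the kinase, since three weeks in the fridge can easily inactivate JNK1. Sharp bands also argue against your substrates having degraded.

Monday's buffer is the next suspect, particularly missing magnesium, missing or degraded ATP, or the wrong pH. Remake it with 50 mM HEPES or Tris at pH 7.5 and 10 mM magnesium chloride, adding 1 mM DTT and 0.5 to 1 mM ATP from frozen stocks on the day. Less likely is the gel, because without Phos-tag or its manganese or zinc it can give sharp bands with no shift. EDTA in the samples can also interfere.

You can separate these in one afternoon using the wild type. Set up four reactions, testing the fridge kinase and a freshly thawed aliquot in both Monday's buffer and fresh buffer, at the enzyme concentration that worked before. Add a no-kinase control and the mutant with everything fresh, and sample at 30 minutes and two hours. Run them on a freshly poured gel, with a shifted sample from three weeks ago if you kept one. Otherwise, casein with and without phosphatase treatment will check the gel.

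If only the fresh kinase works, discard the fridge tube, and if only the fresh buffer works, discard Monday's. If the gel control doesn't shift, remake the Phos-tag and metal solutions. Should the gel control shift but every reaction fail, try a new ATP stock, then another batch of active JNK1. Intact mass can settle any doubt, as each phosphate adds 80 Da.

For future runs, keep the kinase in single-use aliquots at −80 °C with about 10% glycerol. Once it works again, freeze some phosphorylated wild type in sample buffer so that every gel has a positive control.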